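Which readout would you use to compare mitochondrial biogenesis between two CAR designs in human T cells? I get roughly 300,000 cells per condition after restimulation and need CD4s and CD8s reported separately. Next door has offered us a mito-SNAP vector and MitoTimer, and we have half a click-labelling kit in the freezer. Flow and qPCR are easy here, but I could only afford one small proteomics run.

I'd use mito-SNAP by flow, which measures new reporter in CD4s and CD8s without sorting. Block, wash, recover for about six hours, then label. Wash cold, stain briefly on ice for viability, CD4, CD8 and CAR, and acquire immediately. Skip the usual warm dye washout, since mitophagy in activated T cells can remove signal within an hour, making fast turnover look like low synthesis. Split each condition between that sample, a no-recovery background control and an unblocked total, using at least three paired donors. The loss rate in human CAR T cells is uncertain, so pilot a two-hour warm chase with and without 20 nM bafilomycin A.

Because the signal also reflects the vector's promoter, normalise to total reporter and support it with qPCR for mitochondrial versus nuclear DNA on sorted subsets. If a second transduction is impractical, pair that qPCR with TOM20 staining.

MitoTimer mixes synthesis with turnover and occupies two channels. Click labelling is better if you specifically want mitochondrial translation, provided the kit uses a methionine analogue and you inhibit cytosolic ribosomes. Save the proteomics for confirming a difference in sorted cells.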